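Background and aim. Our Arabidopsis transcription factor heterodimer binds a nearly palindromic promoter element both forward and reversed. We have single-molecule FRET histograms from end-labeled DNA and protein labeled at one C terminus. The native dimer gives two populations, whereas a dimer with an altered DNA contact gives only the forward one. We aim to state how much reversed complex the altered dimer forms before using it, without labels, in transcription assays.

Primary outcome. We will report the reversed fraction of the unlabeled altered dimer. The histograms cannot supply this, because they reflect substitution and dyes together. A terminal dye may penalize reversed binding enough for a weak substitution to erase its peak. Two native populations establish only that both survive labeling.

Measurements. We will test altered and native complexes, each with and without dyes, by mechanically unzipping the DNA through the bound protein. We must first confirm that the orientations give distinguishable traces, that their fractions hold across pulling speeds, and that mutations against opposite orientations move them oppositely. The two altered samples take priority, since dye and substitution effects need not add.

Calculations. Each reversed fraction f becomes odds, f/(1−f). Dye bias is labeled odds divided by unlabeled odds for the same dimer. The substitution's effect is altered odds divided by native odds, both unlabeled.

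Interpretation. Pending these measurements, we will allow any reversed fraction from almost zero to almost the native level, and will not attribute transcription results to forward binding alone.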